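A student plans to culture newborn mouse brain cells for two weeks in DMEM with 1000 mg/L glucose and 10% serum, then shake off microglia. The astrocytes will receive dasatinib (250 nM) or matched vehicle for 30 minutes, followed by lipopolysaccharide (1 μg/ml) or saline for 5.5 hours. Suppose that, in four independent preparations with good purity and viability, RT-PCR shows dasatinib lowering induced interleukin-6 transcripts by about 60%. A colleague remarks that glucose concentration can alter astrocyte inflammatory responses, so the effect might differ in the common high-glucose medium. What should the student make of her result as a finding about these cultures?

Your colleague's point is reasonable in that glucose availability can affect astrocyte metabolism and inflammatory signalling. The question is whether it could have produced the difference between your groups. Dasatinib and vehicle wells share the same medium and culture history, so glucose is a fixed condition of the comparison. At 1000 mg/L, or about 5.5 mM, it is also close to normal blood glucose, whereas the usual high-glucose medium contains about 25 mM. To confound the result, the groups would need to reach very different glucose levels within six hours, which is unlikely in normally fed cultures. The effect might be larger or smaller in high glucose, but that would not undo what you measured.

The other thing I would consider is residual microglia, since shaking never removes them all and they respond strongly to lipopolysaccharide. They can also amplify the astrocyte response through their own cytokines. With good purity they are less likely to supply most of the interleukin-6 transcript, although some of the drug's action could pass through them. That matters if you want to claim a direct action on astrocytes, but it leaves a finding about these cultures intact. Good viability and the short exposure likewise give little reason to blame cell death.

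You can take the result as it stands: across four independent preparations, pretreatment with 250 nM dasatinib reduced lipopolysaccharide-induced interleukin-6 mRNA by about 60% at 5.5 hours in primary mouse astrocyte cultures grown in 5.5 mM glucose. State the medium and purity, and keep the claim to transcripts, since you have not measured secreted protein or identified the kinase responsible. A high-glucose comparison is only needed if you want to extend the finding to that condition.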